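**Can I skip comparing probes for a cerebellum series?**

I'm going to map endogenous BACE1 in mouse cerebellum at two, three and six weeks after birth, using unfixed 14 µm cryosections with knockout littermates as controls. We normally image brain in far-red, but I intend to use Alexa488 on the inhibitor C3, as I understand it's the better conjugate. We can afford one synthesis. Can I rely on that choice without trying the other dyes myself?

**Accepted answer**

Yes. Alexa488-C3 stains endogenous BACE1 in unfixed mouse brain sections, so your inhibitor, species and preparation all match a use in which it works.

Your far-red habit would serve you badly, as the dye alters C3's binding despite sitting at a solvent-exposed site. Alexa488 makes it roughly ten times more potent against recombinant enzyme, while Alexa647 makes it roughly ten times less so. The guidance on the alternatives in sections rests on bench experience, but expect nothing usable from Alexa647-C3 and poorer contrast from Alexa568-C3.

Order the Alexa488 conjugate without lengthening the linker, keep the tissue unfixed, and proceed as follows.

1. Make HBS from 150 mM NaCl, 3 mM KCl, 2 mM CaCl2, 2 mM MgCl2, 10 mM HEPES and 10 mM glucose, at pH 7.4.
2. Block the sections for 45 minutes at room temperature in PBS containing 5% BSA.
3. Incubate for one hour at 4 °C with 250 nM Alexa488-C3 in HBS.
4. Wash overnight at 4 °C in HBS containing 5% BSA.

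Image all three ages with the same settings, and read each against its knockout littermate.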